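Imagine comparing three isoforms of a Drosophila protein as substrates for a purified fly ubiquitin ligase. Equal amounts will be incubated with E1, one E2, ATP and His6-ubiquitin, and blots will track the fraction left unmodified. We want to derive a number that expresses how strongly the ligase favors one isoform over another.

If first modification is roughly first order, the unmodified fraction is u = exp(−kt), giving k = −ln(u)/t. Preference is then k₁/k₂.

Now let tagged ubiquitin multiply each rate by a factor a. The measured ratio becomes (a₁/a₂)(k₁/k₂), which is correct only if the factors are equal. Tagged reactions alone cannot reveal them. For MCAK with SCF-Fbxw5, modification is much slower with His6-ubiquitin than with untagged, so a can be well below one. For the fly enzyme, this is a possibility to guard against.

Why does the slowing happen? One untested proposal is that MCAK's positive charge repels the tag, which would let a vary among substrates. Alternatively, the construct or preparation may be generally less active, making everything look poorer. Comparing both ubiquitins on each isoform would distinguish selective from general slowing, but could not show that charge is responsible.

The remedy is the same either way, since untagged ubiquitin makes a equal to one by definition. Use it, blot for the isoforms at matched times before their plateaus, correct against no-ligase controls, and report those ratios.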